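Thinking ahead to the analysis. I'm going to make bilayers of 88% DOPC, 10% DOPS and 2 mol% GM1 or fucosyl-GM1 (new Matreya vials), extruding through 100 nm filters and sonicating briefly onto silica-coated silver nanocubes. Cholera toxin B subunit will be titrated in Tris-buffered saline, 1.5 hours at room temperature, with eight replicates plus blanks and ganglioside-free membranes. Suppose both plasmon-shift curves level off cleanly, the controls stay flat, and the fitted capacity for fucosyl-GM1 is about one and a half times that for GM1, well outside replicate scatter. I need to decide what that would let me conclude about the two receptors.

I'll follow the ganglioside from the vial. GM1 could lose sialic acid and become a much poorer receptor, but about a third would have to disappear, with fucosyl-GM1 spared, to explain this ratio. New, properly stored material in near-neutral buffer is very unlikely to do that, particularly as both compounds carry the same sialic acid linkage.

Next, some could stay on the glass, remain in micelles, stick to the filter or end up in the leaflet facing the silica. But once dissolved and dried with the phospholipids, gangliosides at 2 mol% incorporate readily. These two differ by one neutral sugar and have the same charge, so their losses and leaflet distributions should be similar. A selective one-third shortfall seems unlikely.

Then the B subunit binds, and its mass near the silver becomes a plasmon shift. Flat controls exclude appreciable binding to the background membrane, and the extra fucose barely changes the protein's distance from the surface, so shift per bound protein should be comparable. What the signal leaves out is how many receptors each pentamer occupies. At 2 mol%, I estimate roughly one ganglioside per 35 square nanometres, about one pentamer's footprint. With five engaged per pentamer, only about a fifth of the surface would be covered, leaving room for more protein at lower valency. An average of roughly 3.3 receptors per pentamer instead of five would give the whole difference.

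I would conclude that fucosyl-GM1 membranes really do hold about one and a half times as much B subunit as GM1 membranes at this composition and incubation time. Fewer receptors engaged per pentamer, or better accessibility through less clustering, could explain it, and the plateaus alone can't distinguish these. I'd report it as greater binding capacity, which doesn't imply higher affinity, since weaker multivalent engagement can raise the plateau.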